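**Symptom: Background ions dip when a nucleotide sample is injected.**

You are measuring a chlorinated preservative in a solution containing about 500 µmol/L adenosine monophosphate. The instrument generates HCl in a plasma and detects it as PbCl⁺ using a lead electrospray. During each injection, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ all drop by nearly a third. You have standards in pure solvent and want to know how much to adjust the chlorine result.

**Cause:** The nucleotide yields phosphoric acid, which turns the original reagent ions into PbH₂PO₄⁺. This ion probably still exchanges with HCl to give PbCl⁺, though less efficiently. Such behavior fits lead's aqueous formation constants, which are a useful indicator of its chloride preference in the gas phase.

Even a uniform dip in reagent ions therefore does not mean an equal dip in analyte. Expect to lose only about a tenth of the chlorine signal. Scaling to the reagent ions would leave your answer roughly 30% high.

**Remedy:** Prepare one chlorine concentration in solvent and in increasing amounts of nucleotide. After blank subtraction, divide each response by the solvent response to obtain S. Divide your sample result by the S for its nucleotide level, and check that a known spike is recovered. A wide mass scan will show whether PbH₂PO₄⁺ appears.

**Limits:** The exchange reaction is inferred, and the expected loss rests on limited evidence from model compounds. Above about 500 µmol/L phosphorus, dilute the sample or extend your own series.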